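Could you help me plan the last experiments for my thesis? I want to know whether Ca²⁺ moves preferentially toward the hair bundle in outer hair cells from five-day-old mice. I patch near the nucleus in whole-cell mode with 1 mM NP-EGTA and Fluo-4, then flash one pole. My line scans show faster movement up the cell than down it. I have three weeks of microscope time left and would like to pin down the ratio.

Spend those weeks on unpatched cells. NP-EGTA chelates Ca²⁺, and your pipette replenishes it while removing native buffers. Patching can slow spread as much as threefold and create a roughly twofold directional bias, which outweighs knowing the concentrations. A sink near the pipette is the likely explanation, although it is unproven.

1. Make 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM. Dilute each freshly to 20 µM in DMEM with 250 µM sulfinpyrazone.
2. Load the explants for 40 minutes at 37°C, wash three times in L-15, and image straight away at room temperature.
3. Aim a 5 µm UV spot at either pole. Begin around 5 ms, extending the flash only until the opposite pole responds.
4. Compute (F − F₀)/F₀ using each pixel's preflash mean as F₀, and take speed as the slope of distance against half-rise time.
5. Compare directions within a batch at matched response sizes.

A small real preference is possible, but claim one in your thesis only if the intact cells show it.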